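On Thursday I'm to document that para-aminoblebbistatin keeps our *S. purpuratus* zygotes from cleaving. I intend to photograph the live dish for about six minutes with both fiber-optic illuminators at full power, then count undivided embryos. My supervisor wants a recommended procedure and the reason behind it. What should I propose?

I'll propose keeping the culture dark and counting unexposed aliquots. Intense white fiber-optic light for 5–7 minutes makes arrested embryos constrict without washout, and they can finish cleaving. That much has been observed, though only qualitatively. The mechanism is unsettled: light might inactivate the drug, or lamp heat might permit constriction.

For photographs, I'll try dimmer lighting against a dark sample at matching temperature, scoring both together for pronounced furrows or division after solvent controls cleave. Dimmer isn't necessarily safe, so I'll accept the setting only if both stay arrested.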